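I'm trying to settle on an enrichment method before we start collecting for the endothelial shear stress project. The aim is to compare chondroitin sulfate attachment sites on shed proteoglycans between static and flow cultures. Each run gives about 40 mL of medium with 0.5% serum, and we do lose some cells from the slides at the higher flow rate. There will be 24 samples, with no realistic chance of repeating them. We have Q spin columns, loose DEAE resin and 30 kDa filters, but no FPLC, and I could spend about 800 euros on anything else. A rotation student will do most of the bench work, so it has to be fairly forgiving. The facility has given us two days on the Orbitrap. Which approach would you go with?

I'd use DEAE in disposable gravity columns, which handle 40 mL easily and tolerate debris better than Q spin columns.

1. Clear fresh medium at 300 g, then 3,000 g, add EDTA-free protease inhibitors and freeze.
2. Treat with Benzonase and 2 mM MgCl2 for two hours at 37 °C. Nucleic acids from lost cells compete for binding, co-elute and can inhibit chondroitinase.
3. Bind to 0.5 mL resin, wash with buffered 0.25 M NaCl and elute with 1.5 M.
4. Desalt on your 30 kDa filters, reduce, alkylate and trypsinise.
5. Enrich the whole digest on Q, desalt, digest with chondroitinase ABC and clean up on C18.

Spend the money on enzymes and columns. Have the student rehearse on spare conditioned medium, confirming glycopeptide detection before collection starts. Search for octasaccharide and longer linkage remnants alongside the usual hexasaccharides, or incomplete digestion could resemble site loss under flow. If they dominate in rehearsal, repeat the Benzonase after desalting in step 4. Include a medium-only control for bovine proteoglycans. Randomised 60-minute gradients should fit your two days.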